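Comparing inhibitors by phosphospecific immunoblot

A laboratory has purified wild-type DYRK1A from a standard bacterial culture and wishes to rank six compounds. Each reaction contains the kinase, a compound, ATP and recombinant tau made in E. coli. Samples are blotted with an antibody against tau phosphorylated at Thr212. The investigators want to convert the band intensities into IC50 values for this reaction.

The measured phosphate is on tau, a separate substrate that mature DYRK1A phosphorylates repeatedly. The standard enzyme is therefore appropriate. A special preparation, Y319E or Y319D expressed at about 6 °C, is needed when the readout is the kinase's own Ser97, which reacts once during folding. Bacterially produced tau starts unphosphorylated, and its modification does not depend on that transient state.

First choose an enzyme amount and incubation time over which product accumulates linearly and the blot is unsaturated. Preincubate the kinase with serial dilutions of each compound at constant DMSO, then add fixed concentrations of tau and ATP. Stop with SDS sample buffer, and normalise p-Thr212 to total tau. Subtract the no-ATP background from every value, express each as a fraction of the corrected vehicle value, and fit a four-parameter logistic curve. Repeat independently and state the ATP concentration, since it influences the IC50 of competitive inhibitors.

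The resulting order describes inhibition of tau phosphorylation by the mature enzyme, which is what the investigators set out to learn.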